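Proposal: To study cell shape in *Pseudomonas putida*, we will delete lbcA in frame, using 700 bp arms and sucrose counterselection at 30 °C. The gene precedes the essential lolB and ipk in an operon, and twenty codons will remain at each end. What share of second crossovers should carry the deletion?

Review: Your deletion cuts into material that other functions use. Such changes can disable several things while the target takes all the blame. Trimming a polymerase loop, for example, can remove a hinge residue that contacts DNA, making the whole loop seem necessary.

Here you could lose an internal promoter or destabilise the message for lolB and ipk. The ideal half could then become none, and lbcA would look essential.

Keeping the frame does not ensure safety. In *P. aeruginosa*, on thin evidence, lbcA resists in-frame deletion but accepts a gentamicin cassette in the operon's direction only, perhaps because its promoter sustains the neighbours. I suspect the same here. Use co-oriented aacC1 with its own promoter and no terminator, sparing lolB's ribosome-binding site and start codon. Counterselect with gentamicin, confirm loss of vector and lbcA, and retain the cassette.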